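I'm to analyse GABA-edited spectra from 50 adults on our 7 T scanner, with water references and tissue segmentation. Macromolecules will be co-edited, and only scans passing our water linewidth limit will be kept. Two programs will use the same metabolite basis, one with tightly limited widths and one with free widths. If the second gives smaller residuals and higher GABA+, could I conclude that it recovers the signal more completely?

Poor shimming is everyone's first thought at 7 T, but the linewidth limit handles that. What bothers me is an incomplete model given extra freedom, which it will spend imitating whatever was left out. An energy curve fitted with too little allowance for noise does this, bending through every discrepancy and getting worse as it gets closer.

My basis has no macromolecules. At 3 T, GABA probably broadens to take in both those and a separate feature at 3.2 ppm. I can only suspect that at 7 T, but my "recovered" signal might be partly foreign.

So the smaller residual wouldn't establish anything, and could belong to the poorer measure of individual differences. I'll overlay the mean components to see whether GABA extends across 3.2 ppm. I'll refit with a stiff baseline and a two-proton Gaussian at 3.0 ppm, summed with GABA, checking its width because 14 Hz is a 3 T value. Finally, I'll bootstrap each method's rank correlation with grey matter fraction, using water-referenced values without tissue correction. With only 50 people, the overlays get the deciding vote.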